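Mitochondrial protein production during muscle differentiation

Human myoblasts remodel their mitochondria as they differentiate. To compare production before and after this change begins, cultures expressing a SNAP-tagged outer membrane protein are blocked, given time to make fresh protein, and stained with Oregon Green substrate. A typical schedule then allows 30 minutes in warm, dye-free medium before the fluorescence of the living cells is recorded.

Measure immediately after cold washes, and test the warm interval before adopting it. Mitophagy can remove label during that interval, making cultures with faster turnover appear to synthesize less. This behavior is known from one reporter in activated mouse T cells, so muscle needs its own check.

Hold parallel cultures at 37°C with vehicle or 20 nM bafilomycin A for 30, 60 and 120 minutes, subtracting time-matched tag-negative background from every reading. A decline that bafilomycin slows indicates clearance, and the immediate value then best estimates synthesis. If the specific signal stays stable, keep the standard washout.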